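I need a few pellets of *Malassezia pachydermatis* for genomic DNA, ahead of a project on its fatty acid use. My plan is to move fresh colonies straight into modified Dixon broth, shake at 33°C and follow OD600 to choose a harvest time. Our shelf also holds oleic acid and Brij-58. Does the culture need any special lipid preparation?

Your OD600 will rise as cells multiply on the mixed lipids already present in modified Dixon broth. Carrier choice matters when lipid-starved *Malassezia* must grow on a single fatty acid in minimal medium. There, Brij-58 can make a usable acid look unusable, and 1% Tergitol NP-40 is the starting choice. You are simply propagating fresh cells in their complete medium, so you need neither starvation nor an added carrier. Blank against sterile broth, grow the culture as planned, and harvest when you have enough cells.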